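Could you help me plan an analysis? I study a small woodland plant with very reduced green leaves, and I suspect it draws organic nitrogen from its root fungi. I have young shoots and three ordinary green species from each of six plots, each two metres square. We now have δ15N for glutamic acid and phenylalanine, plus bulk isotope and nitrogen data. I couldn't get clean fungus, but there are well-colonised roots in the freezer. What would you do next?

I would send those roots for the same analysis, as a rough stand-in for the fungus.

While you wait, work out how far each shoot lies above its plot's green-species average, with one column for glutamic acid and another for phenylalanine. Both should clear the spread among those species. When the root data arrive, add two columns for shoot minus root. If phenylalanine also shows the greater increase there, your idea has support.

Please don't reject the fungus as the source because its phenylalanine fails to match the plant's. A fungus-fed plant can be higher by around 10–20‰, possibly because deamination for phenylpropanoid synthesis leaves the remaining phenylalanine heavy. Glutamic acid, already raised by the fungus, carries over almost unchanged. The standard trophic position equation subtracts one from the other, so it could return about 1 even if you are right.

The fungal comparison has little data behind it, and use in green plants is preliminary. See whether your bulk measurements agree, and avoid turning enrichment into a percentage of dependence.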